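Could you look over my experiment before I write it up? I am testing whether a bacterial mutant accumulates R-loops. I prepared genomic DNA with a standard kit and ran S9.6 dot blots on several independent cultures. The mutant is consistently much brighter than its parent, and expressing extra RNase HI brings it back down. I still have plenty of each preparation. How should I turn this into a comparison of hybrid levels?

Writing this up now could credit hybrids with signal that belongs to double-stranded RNA. The antibody recognizes both, and a kit's RNase A can leave such RNA behind. It too can peak in an R-loop-prone mutant and drop with extra RNase HI, so your rescue cannot tell them apart.

Split every preparation into matched tubes. Give both RNase III, add RNase H to one, and incubate for three hours at 37°C. Clean up and blot them together. Confirm that the two-enzyme spot is practically empty, then report only the difference within each pair as hybrid.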